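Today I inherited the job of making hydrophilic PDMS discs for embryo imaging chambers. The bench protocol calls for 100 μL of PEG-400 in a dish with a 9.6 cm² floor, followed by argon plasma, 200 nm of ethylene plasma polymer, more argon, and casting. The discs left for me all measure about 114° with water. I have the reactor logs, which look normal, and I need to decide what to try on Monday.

That angle looks like bare silicone, so I doubt any skin came across. Dividing volume by area gives about 104 μm of PEG, twice the rough 50 μm limit. A wrinkled skin floating that high probably cannot brace itself against the bottom, and breaks under the PDMS. Retuning the reactor would leave that problem in place.

I need 20–30 μm, which here means only 21–33 mg. On Monday I will weigh an Ar/O2-activated dish, flood it with about 1 g of PEG, and leave it under vacuum for an hour, facing down at about 35°. A second weighing gives the retained mass m in grams, and 10,000 × m/(1.123 × 9.6) gives micrometres. In such a small dish, wall residue could noticeably inflate that figure. I will vary the draining time until the weight fits, then use the existing plasma programme.

The window may not carry over exactly to our dishes. I will therefore insist on an unbroken matte skin before casting, and check several places on each rinsed disc for angles of 20° or below.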